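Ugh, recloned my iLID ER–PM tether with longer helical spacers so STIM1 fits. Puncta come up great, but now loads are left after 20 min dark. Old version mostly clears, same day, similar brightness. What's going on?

My best bet is the spacer itself. Longer rigid spacers make contacts form faster and grow larger, but they also dissolve more slowly and level off further above baseline, even at matched expression. Greater reach may engage more tethers per contact, though the mechanism is uncertain. In order, I'd consider:

1. The spacer is longer than you need. Try an intermediate length and recheck STIM1 entry, which may be only partial. If you need the full length, express less and try swapping SspB nano for micro (R73Q), or micro for milli. Check that recloning didn't change your SspB or iLID variant.

2. STIM1 now gets in and holds the contacts. This is likelier with overexpressed STIM1 or depleted stores. Recover in 1 to 2 mM calcium without thapsigargin, and reduce STIM1 expression.

3. The spacers stick to each other. Suspect this if they came from a natural coiled coil, and replace them with a monomeric ER/K helix.

To separate these, compare both tethers with full stores and no added STIM1, alongside each new half alone. If the long version now clears, blame STIM1. A half that clusters alone suggests a sticky spacer, while puncta that need both halves and appear before illumination suggest dark binding. Otherwise, suspect length itself.

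Follow recovery at 561 or 640 nm with the transmitted light off, since even occasional 488 nm frames reactivate iLID. Record past 20 minutes to see whether contact area is still falling, and confirm it reaches baseline before stimulating again. While you reclone, try dimmer cells and the shortest pulse that works.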